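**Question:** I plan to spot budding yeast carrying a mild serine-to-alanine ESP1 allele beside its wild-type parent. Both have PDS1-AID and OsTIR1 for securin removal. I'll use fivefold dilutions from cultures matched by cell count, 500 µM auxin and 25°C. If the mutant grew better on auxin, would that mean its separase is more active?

**Best answer:** Uneven loading is the usual objection to spot tests, but your matched counts cover that. I'd ask instead whether "removal" is complete, since a suppressed function often persists at a level that matters. The restriction enzyme Eco72I, supposedly blocked by methylation, still cuts a good share of DNA methylated on one strand.

Likewise, some securin can outlast auxin, probably enough to switch separase on but too little to control it. Unlike pds1Δ, which either kind of allele can aggravate, your parent may be struggling specifically with excess separase. You would then be calling a weakened enzyme hyperactive.

Before interpreting the mutant, spot the parent with a centromeric wild-type ESP1 plasmid and with empty vector, plus and minus auxin. If extra ESP1 helps, your reading is plausible, and if it does nothing, the assay gives no direction. If it hurts, as I'd expect, better growth means that your allele is less active.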